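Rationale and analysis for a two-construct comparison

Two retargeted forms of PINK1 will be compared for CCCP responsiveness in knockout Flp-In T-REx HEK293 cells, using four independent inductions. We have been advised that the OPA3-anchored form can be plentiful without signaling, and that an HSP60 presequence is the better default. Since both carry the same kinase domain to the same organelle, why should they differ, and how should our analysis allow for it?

In these cells, the anchored form accumulates without detectable ubiquitin or Parkin phosphorylation, even when depolarized. The reason is unsettled. Activation requires PINK1 to engage the TOM import complex, which the anchor may bypass. Alternatively, the anchor may distort the helix beginning at Ile111 or misorient the kinase. HSP60 residues 1–27 fused to intact PINK1 111–581 work under either explanation.

Because the anchored form behaves differently between labs, every induction will include both fusions, wild type and kinase-inactive D384A, each with vehicle or 10 µM CCCP for 3 hours. Mitochondria will be isolated cold with protease and phosphatase inhibitors and 200 mM chloroacetamide.

The primary endpoint will be phospho-Ser65 ubiquitin relative to depolarized wild type. Total PINK1 and phospho-Ser228 will be reported separately, since neither establishes ubiquitin phosphorylation. The anchored form will be classed as active only if it signals when titrated to depolarized wild-type abundance.

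We expect it to be silent while the HSP60 fusion approaches wild type, and on that outcome we will adopt the HSP60 fusion for subsequent experiments.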